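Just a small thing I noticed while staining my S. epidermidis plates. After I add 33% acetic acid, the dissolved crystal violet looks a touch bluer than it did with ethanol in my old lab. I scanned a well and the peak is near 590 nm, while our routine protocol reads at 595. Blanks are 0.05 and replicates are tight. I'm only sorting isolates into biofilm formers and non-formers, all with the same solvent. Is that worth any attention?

No, that's normal. Crystal violet's shade varies a little with solvent and pH, and its absorbance peak is broad enough that reading at 595 instead of 590 nm loses very little signal. Your isolates and controls are all affected alike, and blanks of 0.05 with tight replicates suggest the assay is working well.

Carry on at 595 nm. Just calculate your cutoff from the negative controls on each plate (commonly their mean plus three standard deviations), since a value from your old ethanol protocol may not transfer.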